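An analyst releasing sulfide from protein would naturally assume that the concentrated ascorbate in an old recipe helps. In hot sodium hydroxide, however, it sharply cuts the yield, for reasons unknown. Alkali does the job alone, so the ascorbate is best omitted.

Someone studying isolated lymphatic vessels might likewise regard sorbitol as inert filler for setting osmolarity. It actually depresses their spontaneous beating, perhaps through metabolism, so even the controls run slow. Mannitol, with some glucose retained, serves better in short experiments.

The mechanisms need not be related. In each case, a generously supplied additive lowers the very thing being measured.

**Exercise**

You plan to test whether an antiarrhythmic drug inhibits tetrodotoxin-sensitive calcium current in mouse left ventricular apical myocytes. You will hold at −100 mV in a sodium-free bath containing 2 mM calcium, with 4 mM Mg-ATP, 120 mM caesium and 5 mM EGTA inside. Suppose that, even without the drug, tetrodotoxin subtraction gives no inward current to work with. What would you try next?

**Solution**

Begin with whatever is concentrated, taken for granted and common to every recording. A weak action multiplied by a large concentration can overwhelm a small signal.

Here the counterpart of ascorbate and sorbitol is caesium, and inward current corresponds to sulfide yield or beating rate. Caesium happens to permeate sodium channels slightly. Its efflux opposes calcium influx, and because tetrodotoxin blocks both, subtraction cannot separate them. You might abandon perfectly usable cells.

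In apical cells, outward caesium current can conceal the entire calcium current, so change the pipette solution. Unlike ascorbate, the main cation cannot simply be left out. Like sorbitol, it needs a substitute, and potassium also permeates. Use 150 mM N-methyl-D-glucamine, which does not, keeping the Mg-ATP and EGTA. Bring it to pH 7.3 with nearly equimolar HCl. Allow thorough dialysis, and confirm an inward difference current with at least 10 µM tetrodotoxin before starting the drug series.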